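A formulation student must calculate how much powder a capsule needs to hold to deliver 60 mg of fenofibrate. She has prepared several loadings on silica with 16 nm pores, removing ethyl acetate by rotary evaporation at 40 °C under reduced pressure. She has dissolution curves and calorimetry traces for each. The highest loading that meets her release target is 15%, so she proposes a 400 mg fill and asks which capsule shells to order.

Question 1. Do her data establish that she needs 400 mg?

They establish it only for her present process. Evaporation at 40 °C can leave crystals and markedly slow release, probably because the solution saturates before the drug is adsorbed. Her apparent loading limit may therefore reflect the temperature more than the silica's capacity. She should evaporate hotter before accepting a low loading and a large capsule.

Question 2. How should she remake the powder?

For 30% loading, she dissolves 2.4 g of fenofibrate in 100 mL of ethyl acetate and adds 5.6 g of silica. She turns the flask at about 50 rpm in a vented system and boils off the solvent at atmospheric pressure, at 77 °C. Vacuum at this stage would lower the liquid's temperature however hot the bath was. When no liquid shows, within roughly 30 minutes, she dries below 10 mbar for another 30 minutes and checks residual solvent. She prepares 20% and 25% powders in the same way.

Question 3. How does she get from these powders to a capsule size?

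She measures non-sink dissolution for two hours, watching for precipitation. At matched loading, she compares hot and cool batches with f2 = 50 log10[100/√(1 + D)], where D averages the squared differences in percent released over the time points. Values under 50 indicate different profiles.

She also uses both calorimetry and X-ray diffraction, before and after storage, for example eight weeks in closed vials at 40 °C and 75% humidity. These checks matter because experience with the method is limited to one silica at laboratory scale.

Finally, she divides the dose by the highest drug fraction that releases quickly and remains stable. If 30% qualifies, the fill is 60/0.30 = 200 mg before excipients, half her estimate. Dividing the final blend's mass by its tapped density gives the approximate shell volume.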